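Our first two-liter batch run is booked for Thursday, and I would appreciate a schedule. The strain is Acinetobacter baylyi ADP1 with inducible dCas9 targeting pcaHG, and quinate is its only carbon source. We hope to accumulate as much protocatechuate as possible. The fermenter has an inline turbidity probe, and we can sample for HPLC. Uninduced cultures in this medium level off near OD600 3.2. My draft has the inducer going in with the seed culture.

Move the inducer addition to early exponential growth. Your cells need PcaHG to feed, so repressing it from the outset may fill the vessel with descendants of the least repressed cells. Waiting can bring the minimum growth rate down by nearly half again and leave more carbon in the intermediate.

1. Inoculate with washed, uninduced exponential cells at OD600 0.1.
2. Calibrate the probe to blank-corrected OD600 and plot its logarithm every 15 minutes.
3. Induce as soon as that plot rises in a straight line, and before OD600 reaches 3.2/8, or 0.4. This reserves three doublings for diluting the enzyme already made.
4. Sample for at least 24 hours, and expect little response during the first doubling or so.
5. Calculate protocatechuate formed per quinate consumed. Fit growth rates in short moving windows, and compare them with an induced non-targeting culture at similar density to rule out quinate exhaustion.

The mechanism is unproven and the benefit may not transfer to your strain, so try both schedules in flasks before Thursday.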